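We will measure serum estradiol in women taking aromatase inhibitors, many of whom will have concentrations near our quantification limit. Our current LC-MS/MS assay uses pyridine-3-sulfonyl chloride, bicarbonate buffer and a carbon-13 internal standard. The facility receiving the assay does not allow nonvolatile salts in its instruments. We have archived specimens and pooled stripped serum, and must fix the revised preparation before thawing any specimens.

A quick switch to 4-dimethylaminopyridine (DMAP) could pass accuracy checks while leaving measurable specimens reported as unquantifiable. It can forfeit over half the product with our reagent, more than doubling the limit, and about a third with dansyl chloride. Internal standard ratios conceal this. DMAP's usefulness with the activated aryl fluoride MPDNP-F does not transfer, because each reagent needs its own choice of base.

We will instead use quinuclidine free base in acetonitrile, which should perform like buffer. The amount will cover the liberated HCl, with one further equivalent if our reagent is a hydrochloride. Starting provisionally at 60 °C for 15 minutes, we will vary time and base in replicate dried, spiked extracts until the response plateaus.

Because the supporting evidence is sparse, we will prepare matching carbonate reactions and desalt both sets alike. Our endpoint will be 100 × (absolute area with quinuclidine)/(absolute area with carbonate), with a target near 100%. We will assess suppression by post-column infusion, divert early-eluting base and establish the limit in serum before analyzing specimens.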